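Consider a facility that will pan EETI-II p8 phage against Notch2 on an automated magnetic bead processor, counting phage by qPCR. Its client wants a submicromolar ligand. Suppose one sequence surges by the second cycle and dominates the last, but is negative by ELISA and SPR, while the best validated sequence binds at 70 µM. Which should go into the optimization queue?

Final abundance compounds capture and growth over every cycle, while screening asks whether binding crosses a detection limit. Neither reveals how far a sequence can improve. An early, dominant Notch2 clone can fall below that limit and still mature to submicromolar affinity, though the support is one instance.

To isolate capture, remove growth. Run one pan with equal inputs of candidate and unmodified scaffold, on Notch2 beads and target-free beads, and count the unamplified eluates. Define recovery as R = output/input. Target dependence requires R(candidate, Notch2) > R(candidate, blank). A contribution from the selected loops requires R(candidate, Notch2) > R(scaffold, Notch2). If either fails, shelve the candidate.

If both hold, queue it together with the 70 µM binder. Fixed loops have never been optimized, so scan every non-cysteine position with NNK, then use the preferences to randomize those loops in separate p8 libraries, softly varying the original loops in another. Move the selected winners to monovalent p3 for further diversification and panning. Deliver whichever folded synthetic descendant binds best by SPR.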